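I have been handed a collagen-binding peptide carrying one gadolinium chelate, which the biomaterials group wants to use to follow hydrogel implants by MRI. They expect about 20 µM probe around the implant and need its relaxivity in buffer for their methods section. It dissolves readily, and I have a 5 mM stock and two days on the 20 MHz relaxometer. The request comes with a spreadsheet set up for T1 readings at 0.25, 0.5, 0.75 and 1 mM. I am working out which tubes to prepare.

The slope of 1/T1 against concentration gives a single relaxivity only if each Gd has the same effect at every concentration. Even short, soluble peptide conjugates can apparently associate, tumble more slowly and relax water better as they become concentrated. The change could be about twofold between tens of micromolar and a few millimolar. Those four tubes might give a convincing line that overstates the value at 20 µM, so I need a much wider series.

I will assay the stock for Gd, then prepare 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM in one buffer and measure them at one temperature. Each tube gets its own result, r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd.

The blank and the weakest samples need replicates. At the bottom of the range, 1% errors in the rates become roughly 5% in r1, and a biased blank would give me a false trend proportional to 1/c.

Next I will plot r1 against log concentration with error bars. If it is flat, the spreadsheet's linear fit is valid. If it climbs, I will hand over the curve, label every value with its concentration and use the dilute plateau for the unassociated probe. If there is no plateau, my lowest reliable value is a probable upper bound. With one Gd, the value per molecule is the same.

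The evidence for association covers few peptides and is inferred from relaxation, so ours may show nothing. If r1 does rise, I will try to measure a concentrated tube across field strengths, where a hump near 40 MHz would support slowly tumbling assemblies. My report must also say that buffer values do not establish relaxivity on collagen or contrast in the implant.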